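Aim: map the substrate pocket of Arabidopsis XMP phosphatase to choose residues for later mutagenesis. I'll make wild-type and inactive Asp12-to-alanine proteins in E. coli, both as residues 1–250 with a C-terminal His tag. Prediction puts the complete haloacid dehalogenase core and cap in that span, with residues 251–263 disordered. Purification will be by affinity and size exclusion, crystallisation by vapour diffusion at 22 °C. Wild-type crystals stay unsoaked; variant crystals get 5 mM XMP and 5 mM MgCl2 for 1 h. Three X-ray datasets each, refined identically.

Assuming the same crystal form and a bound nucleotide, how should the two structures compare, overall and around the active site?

Let's start with what diffraction reports, which is electron density averaged over the crystal. We have the same core and cap in the same lattice, and removing a disordered tail should disturb neither. Asp12 is presumably the catalytic nucleophile, so replacing it should stop turnover while leaving most of the recognition surface intact.

What else could give us density in the pocket? Phosphate or sulfate from the liquor can occupy the phosphate site, and water can resemble magnesium. Neither would reproduce a connected base, ribose and phosphate. Without nucleotide, we would see scattered solvent or an isolated anion, so an omit map should distinguish these cases. Hydrolysis to xanthosine is also unlikely to dominate with the nucleophile gone and 5 mM substrate available.

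Next, we are changing both the ligand and the side chain. Asp12 normally helps coordinate magnesium, so the metal may be shifted or poorly occupied, and the phosphate may move slightly. That limits conclusions about catalytic geometry, but it would take a much larger displacement to misidentify the residues around the base and ribose. We should assign magnesium from its coordination geometry.

Could the lattice hide a change? Caps in this family can move, and crystal contacts may restrain them during a soak. A large movement would tend to alter the cell or damage the crystal, so retaining the crystal form favours small changes, without excluding greater motion in solution.

We should therefore expect nearly superimposable structures, with a rough Cα deviation of 0.5 Å or less. The variant should show XMP between core and cap, with its phosphate near residue 12, the missing carboxylate, displaced waters and small side-chain or loop adjustments. Residues contacting the xanthine and ribose are sound mutagenesis candidates, while differences immediately around residue 12 and the metal cannot be attributed to binding alone.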